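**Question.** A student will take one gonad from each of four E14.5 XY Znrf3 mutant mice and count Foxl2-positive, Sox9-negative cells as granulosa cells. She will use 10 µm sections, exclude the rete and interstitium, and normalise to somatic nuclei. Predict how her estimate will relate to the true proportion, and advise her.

**Model answer.** She relies on a label being exclusive under conditions unlike those that established it. Unexamined populations may then share it and enlarge the count. Likewise, a fly "brain" driver can also label nerve cord neurons, which probably produce effects credited to the brain.

Here the additional cells are supporting-like cells, which expand and express Foxl2 in this mutant. They apparently reach the poles and so escape her exclusions. Her estimate will be too high, by an unknown amount, overstating ovarian differentiation.

She should co-stain Pax8, thresholding just above negative-control background because Foxl2-rich supporting-like cells express little, and list double-positive cells separately. With no cleanly discriminating marker known, the remainder are only candidates. She should confirm proportions by single-cell RNA sequencing of the opposite gonads alongside matched XX and XY controls.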